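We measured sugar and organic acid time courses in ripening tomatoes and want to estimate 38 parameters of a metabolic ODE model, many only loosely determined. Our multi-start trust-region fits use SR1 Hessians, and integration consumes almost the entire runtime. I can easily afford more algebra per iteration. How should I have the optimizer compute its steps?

Minimize the quadratic model, within the trust radius, over just the plane of the scaled gradient and Newton direction. When the scaled Hessian is indefinite, replace the latter with the eigenvector of the most negative eigenvalue. Even free exact solutions usually deliver fewer successes per gradient evaluation, probably because they chase Hessian errors, including SR1's unhelpful negative curvature.

Reports vary, so run both solvers from shared starts. Compare how many finish within two negative log-likelihood units of the overall best, both outright and per gradient evaluation. Go exact if that clearly wins.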